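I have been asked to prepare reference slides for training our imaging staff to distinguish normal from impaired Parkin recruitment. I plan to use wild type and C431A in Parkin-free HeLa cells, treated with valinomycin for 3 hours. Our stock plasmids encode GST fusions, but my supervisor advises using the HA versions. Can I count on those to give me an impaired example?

If I kept GST, my supposedly impaired example would accumulate on mitochondria. That dimeric tag, like oligomeric Ash, lets dead Parkin gather through phospho-ubiquitin binding despite lacking ubiquitination feedback. So will HA work? Yes. In these cells, with this treatment, HA-C431A is recruited less well than wild type, and the same goes for EGFP. I should expect a weaker signal, not necessarily a blank one. I will use HA alone on both proteins, match expression, and prepare slides after 3 hours of 10 μM valinomycin, with DMSO companions.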